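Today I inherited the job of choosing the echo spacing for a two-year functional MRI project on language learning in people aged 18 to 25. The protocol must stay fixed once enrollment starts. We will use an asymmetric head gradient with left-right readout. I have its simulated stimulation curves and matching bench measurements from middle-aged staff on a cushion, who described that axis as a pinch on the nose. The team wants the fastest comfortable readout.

A facial stimulation threshold depends strongly on the person's age and how deep the head sits. Our learners are younger than those staff and may lie deeper, so a readout designed from the bench curve could sting. Checking another axis would not tell me.

Before freezing anything, I need left-right thresholds in the scanner from 20–30 young adults, fully inserted in our RF coil, with glabella offsets confirmed by localizer. I will find first sensation across rise times, then again 2 and 4 cm footward. Roughly 20 mT/m per centimeter is plausible, though evidence beyond one coil is lacking.

I will model sensation logistically, nonresponders included, using amplitude, rise time, age, offset, and rise-time interactions for age and offset. Then I can pick the shortest echo spacing whose amplitude and ramp stay suitably below the median threshold for an 18-year-old at full depth. The median itself would stimulate half of them. If that is too slow, I can consider a verified footward shift, although image quality limits this to about 2 cm.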